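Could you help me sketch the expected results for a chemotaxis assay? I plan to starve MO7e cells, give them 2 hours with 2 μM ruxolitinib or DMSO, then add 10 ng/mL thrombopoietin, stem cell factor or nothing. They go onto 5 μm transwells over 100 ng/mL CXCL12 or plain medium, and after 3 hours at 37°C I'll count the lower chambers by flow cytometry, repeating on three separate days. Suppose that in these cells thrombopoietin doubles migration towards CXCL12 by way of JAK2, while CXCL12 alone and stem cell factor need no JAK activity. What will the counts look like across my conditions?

Thrombopoietin's receptor, MPL, signals through JAK2, whereas the stem cell factor receptor, KIT, is itself a kinase, and CXCL12 acts through G protein-coupled CXCR4. Ruxolitinib left in with the cells should therefore remove just the thrombopoietin boost.

At 2 μM it also inhibits JAK1 and may touch other kinases, but to change your counts it would have to impair something else needed for migration. That is unlikely at this dose over five hours, and your CXCL12-only and stem cell factor wells would reveal it.

Call migration towards CXCL12 with DMSO and no cytokine 1.

| Cytokine | DMSO | Ruxolitinib |
|---|---|---|
| None | 1 | About 1 |
| Thrombopoietin | About 2 | About 1 |
| Stem cell factor | Probably above 1 | Same as DMSO |

Your assumptions don't fix the size of the stem cell factor effect. Counts over plain medium should be low throughout, perhaps with a little extra random movement from the cytokines. Absolute numbers will vary between days, but each day ruxolitinib should roughly halve the thrombopoietin plus CXCL12 count.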